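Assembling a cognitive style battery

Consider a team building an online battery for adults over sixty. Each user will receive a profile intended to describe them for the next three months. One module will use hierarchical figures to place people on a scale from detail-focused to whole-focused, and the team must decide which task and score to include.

The convenient approach is to pilot once and compare split-half correlations. In young adults, this can select the wrong score. Blocked Navon reaction-time bias appears more internally consistent than single-match Kimchi-Palmer bias, yet their one-week retest correlations are about 0.4 and 0.7 respectively. Whether older users show this pattern over months must be checked directly.

Give the candidate tasks to about 60-75 intended users twice, three months apart. Compute each score exactly as the battery will, for example as median correct local reaction time minus median correct global reaction time. Correlate the first session with the second, and odd trials with even trials. Resample participants with replacement 1,000 times to obtain intervals for both correlations.

A score retesting near 0.7 earns its place even with a low split-half. One near 0.3-0.4 needs a changed task and another retest. Because Navon and matching biases cannot be assumed to measure the same thing, the profile should name the task.

The team should schedule both pilot waves now and choose the module after the second.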